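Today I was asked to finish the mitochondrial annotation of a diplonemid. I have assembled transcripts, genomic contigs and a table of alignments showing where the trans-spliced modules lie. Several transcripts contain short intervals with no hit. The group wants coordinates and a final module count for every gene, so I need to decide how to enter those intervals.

Counting each interval as a mini-module could inflate the totals, because aligners stop at the dense A-to-I and C-to-U editing common at module ends. I will therefore first extend both neighbours into their genomic flanks, without gaps and in transcript orientation, after recoding G as A and T as C in both sequences. With the original letters restored, all genome-to-cDNA differences must be A-to-G or C-to-T. Convincing extensions enlarge existing modules, although a few matching bases prove little. Anything unexplained stays unassigned while I search all the DNA data with equal tolerance.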